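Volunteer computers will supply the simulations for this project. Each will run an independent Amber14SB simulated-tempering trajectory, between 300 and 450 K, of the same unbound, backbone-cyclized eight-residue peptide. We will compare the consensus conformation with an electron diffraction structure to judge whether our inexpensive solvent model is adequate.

Trajectories generated under one protocol share its barriers, so many can agree while all missing a concerted ψ rotation. A mismatch will therefore count against the model only if it persists with repeated two-way transitions. We will first vary three things singly: a higher top temperature, replica exchange as the sampler, and Amber96 ψ torsions. Our final structure will come from clustering equal 300 K samples across force fields and samplers, which tends to dilute protocol-specific basins and reinforce the native one. This trap is sparsely documented, so torsion traces will accompany our conclusions.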